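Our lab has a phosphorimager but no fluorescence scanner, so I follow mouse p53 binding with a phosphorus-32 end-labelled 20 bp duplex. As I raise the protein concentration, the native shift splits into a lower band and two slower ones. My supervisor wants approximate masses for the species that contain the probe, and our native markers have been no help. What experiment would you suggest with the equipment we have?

Fix the assembled complexes mildly with glutaraldehyde, then follow the radioactivity on a cold SDS gel. Native migration mixes charge and shape with size, whereas the fixed ladder lets you count tetramers. Although this fixative has little reactivity with double-stranded DNA, a short probe can remain with fixed p53 in detergent.

Keep each 50 µl reaction within 2.5 µg protein and 250 ng DNA. After 15 minutes at 25°C, bring it to 0.025% fresh glutaraldehyde and wait 20 minutes. Add SDS loading buffer and skip the heating block. Separate on 4–12% MOPS at 150 V and 4°C until the 50 kDa marker is three-quarters down. Free probe may run off, so treat the tank buffer as radioactive.

Expose the gel and align the image with markers and stained duplicate lanes. Signal around 260 kDa indicates DNA-bearing tetramers, and successive rungs indicate their multiples.

The evidence for retention comes from dye-labelled probes, so verify yours with fixed, unfixed and probe-only lanes. Report apparent masses, without converting counts into binding constants or duplexes per complex.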